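A cell biologist would naturally assume that a label found in the right cells at the start and end of an experiment stayed there throughout. Yet the dye PKH26, used to mark macrophages in mouse lungs, can turn up briefly in dendritic cells during allergen challenge, possibly because they swallow labeled neighbors. Both checks miss the episode.

Pharmacologists face something similar when they block protein production to see whether a gene can switch on without it. Some genes are held back initially and then catch up, probably because of stress signals and missing repressors. One late reading makes them look unaffected.

The biology differs, but each time a real difference opens and closes while nobody is sampling.

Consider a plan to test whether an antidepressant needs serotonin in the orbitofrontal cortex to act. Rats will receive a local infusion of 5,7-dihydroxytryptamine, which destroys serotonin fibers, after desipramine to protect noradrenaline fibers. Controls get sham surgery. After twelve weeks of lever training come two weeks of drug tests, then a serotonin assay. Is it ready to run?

Here, too, months pass unobserved after the trigger. The serotonin shortage can be as temporary as the stray dye, and lesioned rats can catch up with controls as the delayed genes do. Orbitofrontal serotonin is about 80% depleted at three weeks but can be normal by about three months, whereas the nearby medial prefrontal cortex recovers only partly. A drug that works in these rats might wrongly be declared independent of orbitofrontal serotonin.

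The test therefore has to move as well as the measurement. Train the rats before surgery and test the drug around week three. At that point, collect a separate, identically infused cohort and its own shams, with enough animals to detect the early deficit given the laboratory's variability. Expect any orbitofrontal assay after three months to be near sham levels, and don't count that as a failed lesion.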